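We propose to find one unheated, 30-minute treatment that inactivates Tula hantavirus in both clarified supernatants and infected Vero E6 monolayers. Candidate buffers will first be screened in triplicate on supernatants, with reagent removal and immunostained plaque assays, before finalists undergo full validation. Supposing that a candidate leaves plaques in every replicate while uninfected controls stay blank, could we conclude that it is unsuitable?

One might fear mistaking detergent damage for plaques, but immunostaining identifies viral antigen.

The screen also uses simplified material, which tends to make organisms look easy to kill. That matters when success is carried over to a more protective setting. SDS acts powerfully on free hantavirus, yet 30 unheated minutes at 1% leaves monolayers infectious, whereas milder 0.5% NP-40 leaves nothing detectable.

You, however, would be acting on a failure, in a sample type that the treatment is required to handle. The candidate might do even worse on cells, but no result there could rescue it. Your conclusion would stand. Drop that buffer without further testing and continue with the others.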